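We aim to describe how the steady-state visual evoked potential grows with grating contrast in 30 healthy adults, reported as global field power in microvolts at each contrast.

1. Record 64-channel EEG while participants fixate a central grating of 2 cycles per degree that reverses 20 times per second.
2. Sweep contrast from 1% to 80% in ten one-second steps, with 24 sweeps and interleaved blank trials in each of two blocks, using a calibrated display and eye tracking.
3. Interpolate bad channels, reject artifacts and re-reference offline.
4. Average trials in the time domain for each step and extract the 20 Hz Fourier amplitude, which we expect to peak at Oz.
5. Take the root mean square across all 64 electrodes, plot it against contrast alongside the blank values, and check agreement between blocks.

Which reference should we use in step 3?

The quantity in step 5 constrains the choice. Global field power is the standard deviation of voltage across the scalp electrodes, and a plain root mean square equals that only when the mean across electrodes has been subtracted. With any other reference, I would be measuring the spread of the field plus a term that depends on the reference site.

The expected peak at Oz makes me consider Cz or a frontal electrode, since either would give a large occipital signal. But the outcome here uses all 64 channels, and any 20 Hz activity at that reference would enter every one of them. Linked mastoids have the same problem and sit close enough to visual cortex to pick up a response that itself grows with contrast.

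The usual objection to an average reference is that 64 electrodes cover only part of the head, so their mean is not a true zero. That would matter for a claim about absolute voltage at Oz, but global field power depends only on differences between electrodes. I would also worry about one noisy channel contaminating the rest, except that step 3 already interpolates and rejects artifacts before re-referencing.

Does anything downstream upset this? Twenty reversals per second should put the main response at 20 Hz, and a one-second window holds exactly twenty cycles, so the frequency bin is right. Re-referencing comes before amplitude extraction, as it must while phase is still available. The root mean square of those amplitudes then gives the field strength of the 20 Hz component, with only a fixed factor of the square root of two separating the peak amplitude convention from the root mean square over time. Noise will keep the values above zero at low contrast, but the blanks show that floor, and the two blocks show repeatability.

I am confident the outline works as written, because the choice follows from the definition of the measure. Use the common average of all 64 scalp electrodes in step 3.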